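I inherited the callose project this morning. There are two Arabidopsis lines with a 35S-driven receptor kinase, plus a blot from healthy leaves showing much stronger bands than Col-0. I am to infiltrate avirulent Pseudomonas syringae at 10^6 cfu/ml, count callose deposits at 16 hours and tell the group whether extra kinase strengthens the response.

That blot cannot tell me what infected leaves contain at 16 hours. By then 35S output could be lower, unchanged or higher. Nobody knows why labs disagree, so I must check these lines. Col-0 might also induce its own gene and catch up in transcript.

I'll sample infected and mock leaves at the callose harvest, measuring total kinase RNA and protein against infection-stable references. Dividing each infected line by its mock gives retention. Dividing by infected Col-0 gives overexpression, and that number decides whether I can say "extra kinase".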